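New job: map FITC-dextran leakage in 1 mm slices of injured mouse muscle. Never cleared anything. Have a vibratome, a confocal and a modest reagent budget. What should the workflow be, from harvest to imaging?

I would use lysine-fixable dextran and a simple aqueous clearing medium, without delipidation. Ordinary FITC-dextran is not fixed by PFA and washes out, so check yours first.

- Inject 70 kDa fixable dextran intravenously, about 1 to 2 mg in 100 µl. Allow a consistent circulation time, say 30 minutes, adding far-red tomato lectin for the last five to outline vessels.
- Perfuse with PBS, then 4% PFA. Pin the muscle at resting length and post-fix overnight at 4°C, protected from light.
- Wash, embed in 4% agarose and cut slowly at 1 mm.
- Iohexol (Histodenz) dims FITC more as its concentration rises, so use low-iohexol OPTIClear: 20% N-methylglucamine, 25% 2,2'-thiodiethanol and 32% iohexol, all w/v. Adjust with HCl to pH 7.5 to 8, because acidity also dims FITC. Rock slices in it for about six hours at 37°C.
- Mount in the same medium with a 1 mm spacer. Image promptly at 10x with roughly 5 µm steps and fixed settings, then measure signal outside the vessels at matched depths.

Include the uninjured opposite muscle and an injured muscle without dextran, since damaged fibres autofluoresce. They can also take up dextran, so score filled fibres separately.

Pilot one muscle first, comparing surface brightness before and after clearing, since some dimming remains and muscle may clear slowly. For bright leaks, one to three days in RIMS (40 g Histodenz in 30 ml of 0.02 M phosphate buffer) should also work. If the centre stays dim, image from both faces or cut at 500 µm. If you are committed to non-fixable dextran, image freshly cut, unfixed tissue immediately and accept the shallower depth.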